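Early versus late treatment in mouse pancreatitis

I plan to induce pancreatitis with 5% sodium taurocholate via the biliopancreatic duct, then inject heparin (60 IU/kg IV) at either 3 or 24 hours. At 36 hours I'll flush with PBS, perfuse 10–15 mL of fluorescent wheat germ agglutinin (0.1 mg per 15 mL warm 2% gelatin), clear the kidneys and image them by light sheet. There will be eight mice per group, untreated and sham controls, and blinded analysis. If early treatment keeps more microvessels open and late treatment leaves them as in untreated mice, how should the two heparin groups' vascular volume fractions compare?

Let's follow the lectin from the syringe and ask first whether it meets any heparin. A 25 g mouse gets 1.5 IU, roughly 10 µg, with a half-life of about an hour or less. Even the late dose has had 12 hours to clear, and then we flush. Heparin is also a poor ligand for this lectin, so direct interference is negligible.

Next, the lectin reaches the vessel wall, where early heparin might have preserved the glycocalyx and so brightened the labelling. To mislead us, open vessels in the other groups would have to fall below threshold. Since the gelatin also holds lectin in the lumen, they should stay visible, which we can check by comparing intensities in filled vessels.

Some lectin, at about 36 kDa, could cross the glomeruli and label tubules. With a brief perfusion and abundant binding sites along the way, we expect most signal to stay vascular, and we should exclude any tubular profiles during segmentation. Closed vessels receive little label, which is the difference we want, and clearing treats both groups alike.

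So we expect a higher vascular volume fraction with heparin at 3 hours, shifted toward sham, while the 24-hour group should resemble untreated mice.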